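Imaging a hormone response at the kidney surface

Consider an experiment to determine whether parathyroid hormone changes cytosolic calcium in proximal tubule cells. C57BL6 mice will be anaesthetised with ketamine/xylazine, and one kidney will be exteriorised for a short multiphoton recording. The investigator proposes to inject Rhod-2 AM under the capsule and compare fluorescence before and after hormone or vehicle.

The loading route should be chosen for the segment being measured. Subcapsular Rhod-2 AM is a poor choice when the target is the collecting duct, which remains almost unlabelled even with sulfinpyrazone. Imaging that segment calls for a slow infusion by micropuncture.

Here the measurements come from proximal tubule cells, for which subcapsular injection is an established route. Faint collecting ducts elsewhere in the field contribute nothing to the result and do not indicate a failed preparation. Micropuncture would add a demanding step that this question does not require.

Stabilise the kidney, inject the dye beneath the capsule and allow time for de-esterification. Select well-labelled proximal tubules with continuing flow. Record a baseline, give hormone or vehicle, and continue at the same imaging settings. For each region, subtract background and divide by resting fluorescence to obtain F/F₀. Average the regions within each animal, then compare the treatment groups with mice as replicates.

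The investigator should go ahead with subcapsular loading as proposed.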